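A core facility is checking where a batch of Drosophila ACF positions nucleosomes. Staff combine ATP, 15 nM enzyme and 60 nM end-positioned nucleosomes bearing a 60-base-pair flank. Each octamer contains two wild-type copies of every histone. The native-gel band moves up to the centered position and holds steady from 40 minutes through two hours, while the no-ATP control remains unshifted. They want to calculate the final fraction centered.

Band height reflects position, which reflects competition between sliding in opposite directions. If only the patch facing the flank works, ACF carries the octamer beyond the middle, slowly enough at limiting enzyme to warrant 90-hour sampling and an excess-enzyme comparison.

Here both patches are wild type. Sliding therefore favors the longer flank until the two lengths match and the opposing rates balance. The center is thus the destination, and the ordinary plateau suffices. Because signal is proportional to DNA amount, subtract background and calculate fraction centered = centered signal/total lane signal at two hours.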